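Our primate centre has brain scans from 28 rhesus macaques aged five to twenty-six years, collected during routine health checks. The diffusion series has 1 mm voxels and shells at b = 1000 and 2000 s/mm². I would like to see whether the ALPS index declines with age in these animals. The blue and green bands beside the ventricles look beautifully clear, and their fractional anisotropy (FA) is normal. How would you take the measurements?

Before drawing anything, make a map that exposes crossing fibres. Clear bands tell you only which direction dominates. Some left–right axons can run through them with little effect on FA, adding directly to the index's numerator.

Approximately, measured ALPS = true ALPS + f × (r − true ALPS), where f is the crossing fraction in both regions and r is those fibres' axial-to-radial diffusivity ratio. For f = 0.1 and r = 4, a true 1.30 would read as 1.57. Losing such axons with age could thus resemble declining perivascular diffusion.

1. Fit tensors using the b = 1000 shell and unweighted images. Orient them anatomically, with x left–right, y front–back and z superior–inferior.
2. Divide the middle eigenvalue by the smallest. On a duplicate colour FA map, set voxels to black wherever the result exceeds 1.8.
3. Try this on a few animals. The cutoff rests on limited human evidence, so check that known crossings go dark while coherent tracts remain, then hold it constant.
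4. Hide the ages, view both maps, and choose the level of the lateral ventricle bodies where the bands are most distinct.
5. Using the darkened copy, sample both bands in both hemispheres, shifting any region that contains black voxels or lesions. Human regions are 2 × 2 voxels at 2 mm, so check that 2 × 2 of your smaller voxels fits.
6. Consider inspecting fibre orientation distributions for secondary left–right peaks. Your two shells allow this, although it is an untested addition.
7. Compute (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc).
8. Repeat placement independently on the original map and present both age slopes.

Masked values should be lower and usually tighter, and a flatter slope would suggest that fibre architecture contributed. However, the mask lowers ALPS partly by construction and overlooks sparse crossings or those under about 50°. Neither version is a validated measure of glymphatic clearance.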